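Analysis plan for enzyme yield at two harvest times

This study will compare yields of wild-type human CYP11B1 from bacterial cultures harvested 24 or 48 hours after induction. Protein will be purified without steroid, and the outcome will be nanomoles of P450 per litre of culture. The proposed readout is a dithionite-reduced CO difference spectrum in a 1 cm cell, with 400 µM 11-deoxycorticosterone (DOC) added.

The readout will be amended, because DOC-saturated CYP11B1 reduces only partially with dithionite and yields can be understated. CO samples will instead contain 5 mM Cymal-5, which permits full wild-type conversion. Concentration in µM will be (ΔA450 − ΔA490) / 0.091. A parallel, unreduced aliquot with 400 µM DOC will supply a second estimate, A393 / 0.096. We will accept CO values that match this estimate when absolute spectra show complete conversion to the 448 nm species without P420. For all other preparations, we will calculate yield from A393.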